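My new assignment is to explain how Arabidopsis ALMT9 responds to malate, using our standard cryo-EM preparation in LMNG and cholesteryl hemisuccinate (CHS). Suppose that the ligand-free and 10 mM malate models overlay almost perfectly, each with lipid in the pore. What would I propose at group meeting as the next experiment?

The usual move would be to supply a membrane and voltage. But CHS puts its succinate into ALMT9's malate sites, so my comparison would already be compromised.

I need protein that never meets CHS, extracted in 2% dodecyl maltoside and transferred to 0.005% LMNG. I'll image it with and without malate, then give both datasets symmetry expansion and repeated classification without alignment, watching pore and fenestration density. Most particles will stay plugged, but I expect two unplugged classes in malate. I'll propose that repurification first.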